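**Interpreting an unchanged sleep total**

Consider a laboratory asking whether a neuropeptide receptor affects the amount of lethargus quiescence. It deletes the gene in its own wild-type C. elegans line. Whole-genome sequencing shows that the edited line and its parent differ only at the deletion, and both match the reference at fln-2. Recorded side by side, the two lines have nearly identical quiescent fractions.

Normal totals can mislead when strains differ elsewhere in their genomes. Stock-center ceh-17(np1), for example, carries fln-2(ot611) and reveals its quiescence deficit only after outcrossing. Here, sequencing has already established matched backgrounds, so the direct comparison is appropriate and further crosses are unnecessary. Divide quiescent frames by total lethargus frames for each animal, then estimate the difference between genotypes with a confidence interval. If that interval excludes a biologically meaningful reduction, conclude that the receptor is not required for normal total quiescence under these conditions.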